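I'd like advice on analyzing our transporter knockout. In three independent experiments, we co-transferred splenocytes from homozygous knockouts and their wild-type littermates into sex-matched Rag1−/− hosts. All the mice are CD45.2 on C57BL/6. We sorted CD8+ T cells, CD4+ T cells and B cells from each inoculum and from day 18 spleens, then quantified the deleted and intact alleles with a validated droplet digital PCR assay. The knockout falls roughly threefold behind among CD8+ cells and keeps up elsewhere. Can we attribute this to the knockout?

Yes, provided that the shift holds up statistically, you can read it directly against input. That reading becomes unsafe when CD45.1 competitors face CD45.2 cells in CD45.2 Rag1−/− hosts, because the congenic background alone can give CD45.1 CD8+ cells a severalfold lead. Your donors are CD45.2 littermates identified by the targeted allele itself. No congenic difference separates them, so the ordinary analysis applies.

1. Convert each PCR result to a knockout/wild-type ratio by dividing deleted allele copies by intact allele copies. Both donors are homozygous, so this equals the cell ratio. Review sort purity as you normally would.
2. Pair each spleen sample with the same lineage from the inoculum that mouse received. This allows for any difference in the composition of the donor spleens.
3. Calculate L = log2(day 18 ratio/starting ratio) for every recipient and lineage. Zero means that the donors performed equally, and a threefold disadvantage corresponds to about −1.6. Average replicate PCR wells beforehand so that each mouse contributes one value per lineage.
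4. Estimate mean L and its 95% confidence interval, allowing for mice within an experiment sharing donors. A simple way is to average within each experiment and build a t interval from the three means. Plot the individual mice as well.
5. Compare that interval with zero. If the CD8+ interval lies wholly below it, report a competitive disadvantage of knockout CD8+ cells. Raise 2 to the power of the mean to express their relative recovery.
6. Treat CD4+ and B cells in the same way. If their intervals span zero, say that this assay detected no effect, and show the intervals.
7. If you want to explain the disadvantage, count the recovered cells and examine proliferation and survival. A lower share does not by itself demonstrate slower expansion.

The transfers you have already completed are suitable for the main comparison, so go ahead with the analysis.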